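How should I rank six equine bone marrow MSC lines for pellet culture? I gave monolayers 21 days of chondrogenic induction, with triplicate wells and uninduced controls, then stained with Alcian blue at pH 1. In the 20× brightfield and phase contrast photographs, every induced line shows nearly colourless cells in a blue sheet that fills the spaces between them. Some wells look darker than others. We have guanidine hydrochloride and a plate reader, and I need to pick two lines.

**Best answer:** Most people would extract the dye and read its absorbance, and for your plates that is a reasonable choice.

Extraction misleads when much of the blue is inside cells. A line that makes little cartilage in 3D can then read about as high as a good one, because the extract pools cellular stain with deposited matrix. Under the microscope, you would see blue cell bodies with clear gaps. Your photographs show pale cells with blue between them in all six lines, so the dye you recover will come overwhelmingly from matrix.

Go ahead and add the same volume of 6 M guanidine hydrochloride to each well. Extract for the same time, and read at about 600 nm against a reagent blank. For each line, subtract the mean of its uninduced wells from the mean of its induced wells. Take the top two, treating differences within replicate scatter as ties. As with any monolayer screen, confirm your choice in the pellets at day 28 with safranin O and type II collagen staining.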